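# Reading γH2A.X in T cells that lack Apex1

## Does losing Apex1 raise γH2A.X?

In mouse lymph nodes, Apex1-deleted CD4+ T cells show less γH2A.X than wild-type cells in the same host, on days 5 and 7 of an antigen response and day 9 of homeostatic proliferation. Results differ between labs, so check the direction in your own cells.

Reading this weak signal as low damage is a mistake. Dividing knockout cells accumulate up to a few thousand abasic sites per million base pairs, against barely detectable levels in wild-type cells. They also undergo more apoptosis during homeostatic proliferation. The healthy γH2A.X baseline is high: two days after activation in culture, nearly all wild-type cells are positive, at more than six times the naive intensity.

## Why is the signal lower?

Loss of Apex1's endonuclease activity, rather than its redox activity, causes the lesions and poor proliferation, but the reason for low γH2A.X isn't established. Repair signaling may fall without the enzyme. Alternatively, staining may mainly track replication, with fewer knockout cells cycling and the most damaged already dead. In that case, the gap could vanish or reverse at earlier times or among S-phase cells.

## How should I measure damage?

Measure lesions and apoptosis directly, which works under either explanation. One workable design is to co-transfer congenically marked cells labeled with a division dye and compare genotypes within each host.

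- For antigen responses, transfer 2 million 2D2 cells of each genotype one day before MOG immunization. Measure abasic sites on day 4 and γH2A.X on days 5 and 7.
- For homeostatic proliferation, transfer 1 million cells of each genotype into hosts given 5 Gy. Measure abasic sites, cleaved caspase-3 and annexin V on day 5, and γH2A.X on day 9.

Sort by genotype and division number (0, 1–2 and more than 2), then quantify abasic sites with an aldehyde-reactive probe. Include naive and activated wild-type γH2A.X controls.

## Will this hold in my system?

The lower signal isn't established for cultured knockout cells, human T cells or Apex1 inhibitors. γH2A.X remains useful for detecting a damage response, such as signaling at strand breaks.

To check, compare γH2A.X in live wild-type and knockout cells in your own system, early and late, overall and matched for division and DNA content. If knockouts are equal or higher overall, drop the prediction there. If lower only before matching, attribute the gap mainly to cycling. If still lower afterward, reduced signaling becomes more plausible.

If you can't check, expect wild-type above knockout in proliferating mouse lymph node CD4+ cells, leave the direction open elsewhere, and judge damage by abasic sites.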